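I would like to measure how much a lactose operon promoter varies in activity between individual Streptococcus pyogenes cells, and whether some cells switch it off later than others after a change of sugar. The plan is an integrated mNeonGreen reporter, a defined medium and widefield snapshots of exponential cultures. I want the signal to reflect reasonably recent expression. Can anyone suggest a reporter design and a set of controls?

Start with the S. pyogenes ssrA tag ending in LDD. The customary ending, ASV, makes single-copy mNeonGreen nearly invisible in at least one strain, even with a strong promoter, RPMI-based medium and exposures around 300 ms. That close to background, your apparent variation could be mostly noise. The native LAA ending gives no visible signal.

LDD cells are only slightly dimmer than untagged ones, but the reporter does turn over. Expect cultures to lose about half their fluorescence within three hours of a translation block, against about a sixth without a tag. LDD therefore cannot be your stable control.

Nobody should assume yet that individual cells follow that bulk rate or remain visible after a real shutdown, so check as follows.

1. Build LDD, untagged and promoterless strains at the same integration site. All must be spectinomycin-sensitive, so choose selection markers accordingly.
2. Grow them in your imaging medium, with the inducing sugar, to an OD620 of 0.2.
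3. Split each culture. Add spectinomycin at 100 µg/mL to one half and water to the other.
4. Measure cell brightness immediately, then in fresh samples three hours later with identical settings. Use the promoterless cells to define background.
5. Look for blocked LDD cells that roughly halve in brightness yet stay above background, while blocked untagged cells change little.
6. If they pass, confirm with one real sugar switch. Include the untagged reporter, because division also dims growing cells.
7. If dimness is the only failure, raise exposure or expression and repeat. For any other failure, measure mRNA instead, using a single-cell method since you care about variation.

Even a passing reporter will resolve only changes that take hours, so cells switching off minutes apart will look alike. Build the three strains, and plan your sampling on a scale of hours.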